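Temporary gene expression in leaves lets researchers compare constructs for making bioplastic. The polymer apparently builds up slowly, so harvesting when fluorescent reporters peak makes working constructs look dead. A second gene delivery and a day-thirteen harvest make it measurable.

Similarly, a cattle bacterium is typed by whether its hydrogen sulfide blackens a strip. Slow producers still look negative on day three, and many need five days. Both tests are read before slow positives appear.

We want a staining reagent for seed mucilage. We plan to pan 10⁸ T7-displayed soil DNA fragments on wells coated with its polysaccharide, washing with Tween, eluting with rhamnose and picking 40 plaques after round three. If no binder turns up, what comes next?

Here too, one early look decides everything, although gradual accumulation is invisible at first. Round three is our early harvest, and plaque picking our strip, so we could wrongly abandon a useful library. Waiting alone achieves nothing, however, because only further selection advances this clock.

Enrichment on glycan wells can be just 15-fold per round, a provisional figure. A one-in-10⁸ clone then needs at least six rounds to reach 10%.

1. Record the negative as pending, and continue to round eight, archiving every pool.
2. Alternate 3% BSA and 5% skim milk as blocker every two rounds.
3. Sequence recurring inserts, and confirm binding with purified protein.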